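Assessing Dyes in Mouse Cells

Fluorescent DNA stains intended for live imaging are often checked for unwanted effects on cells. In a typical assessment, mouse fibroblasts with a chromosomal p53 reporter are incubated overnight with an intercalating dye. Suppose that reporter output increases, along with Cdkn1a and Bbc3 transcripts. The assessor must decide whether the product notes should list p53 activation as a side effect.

That label requires a genetic test. Dyes that destabilize nucleosomes may raise both readouts without p53, making their agreement inconclusive.

Measure reporter and transcripts in parental and matched Trp53-knockout fibroblasts over a fine dilution series. Run etoposide alongside, since it breaks DNA without stripping histones and its response should vanish in the knockout. Call the dye's effect p53-dependent only if it vanishes too. Any remaining induction has another route, although p53 may contribute in parental cells.

The supporting evidence comes from human lines and is mixed, so verify it in mouse cells.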